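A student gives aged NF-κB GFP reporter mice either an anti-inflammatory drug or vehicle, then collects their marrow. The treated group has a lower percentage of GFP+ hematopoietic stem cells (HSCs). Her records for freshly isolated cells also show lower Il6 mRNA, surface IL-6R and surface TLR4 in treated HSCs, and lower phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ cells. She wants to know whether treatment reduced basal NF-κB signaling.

**Question 1. When can fewer green HSCs give the wrong impression of signaling, and is that happening here?**

The percentage can move against pathway activity, as it may during aging. Possible reasons are that low, sustained activity never crosses the detection threshold and that highly activated cells differentiate and cease to be scored as HSCs. Neither has been demonstrated directly. The sign of trouble is a falling percentage accompanied by rising endogenous readouts, which calls for testing whether the reporter is still inducible and how well positive cells replate.

Her endogenous readouts fell along with GFP. They do not depend on the reporter's threshold, so the straightforward reading stands.

**Question 2. How should she complete the analysis?**

She should apply one HSC gate to all samples and place the GFP cutoff using aged mice without the reporter. For every animal, she divides the GFP+ HSC count by the total HSC count and multiplies by 100.

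Next, she normalizes phospho-p65 to total p65 and Il6 to stable reference transcripts. She summarizes each receptor by its background-corrected median fluorescence.

She then compares drug with vehicle for each measure, giving an effect size and confidence interval. Each mouse counts once, except where cells were combined, in which case each independent pool counts once. She should display the endogenous results beside the GFP plot, because their agreement carries the conclusion.

**Question 3. What may she conclude?**

Provided the differences are clear against the variation between replicates, she may conclude that treatment lowered basal NF-κB signaling, with a corresponding drop in reporter-positive HSCs. She has no disagreement to explain, so stimulation and colony assays are unnecessary for this claim. She should report each change in its own units, since halving the share of green cells need not mean halving the activity in each cell.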